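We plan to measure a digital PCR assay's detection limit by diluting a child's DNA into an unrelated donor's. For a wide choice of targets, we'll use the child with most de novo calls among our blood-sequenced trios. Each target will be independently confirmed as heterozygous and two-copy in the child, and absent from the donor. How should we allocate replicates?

False variant calls would spoil the series, but your confirmation deals with those.

A list built on absence from a comparison sample swells when that sample loses material. With an extreme trio count, a deletion in a parent's blood may well have made a whole region of inherited variants look new. That misleads anyone drawing conclusions about where the variants arose.

Your calculation uses only the genotypes of the two DNAs in the tube. An inherited heterozygous site dilutes exactly as a new one does, so a parental deletion cannot shift the detection limit.

Allocate replicates as usual. Take the expected allele fraction as half the child's share of the DNA, locate the approximate limit with a coarse series, and run about twenty replicates at each level near it, alongside donor-only blanks. You can proceed without examining the parents' blood for lost heterozygosity.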